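A cell physiologist would naturally think it fair to measure every culture at 37°C. Yet fat cells adapted to 31°C can then seem to have gained no respiratory capacity, although they clearly exceed controls when both are measured at 31°C. What caps the warmed cells is not known.

Equal timing can be just as deceptive. When citrated blood is tested within minutes, platelets appear to respond better to an activating peptide in plain saline than with added calcium. After half an hour the order reverses, also without explanation. No common mechanism is implied, but in both cases the verdict depends on something held constant.

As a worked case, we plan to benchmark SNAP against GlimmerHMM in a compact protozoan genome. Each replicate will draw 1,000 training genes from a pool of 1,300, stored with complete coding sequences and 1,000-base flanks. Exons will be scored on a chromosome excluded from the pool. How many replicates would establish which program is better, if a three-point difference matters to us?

The replicates vary the genes, but all inherit the same preparation. If that preparation suits the competitors unequally, repetition merely makes the biased difference more precise. Flank length occupies the place of assay temperature or resting time. As it happens, SNAP can forfeit about ten points of exon sensitivity and specificity between 250 and 1,000 bases, while GlimmerHMM is steady or slightly better. This unexplained penalty is roughly three times the difference of interest, so a narrow confidence interval could endorse the wrong program.

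Flanks can affect accuracy as much as the number of genes does, and must be tuned for each finder before replicates are counted. Withhold tuning genes from the pool, and train both programs on identical genes at 250, 500 and 1,000 bases. Select each one's length by exon accuracy. Then resample the training genes at those lengths, use the spread of paired differences to set the replicate number, and leave the test chromosome until last.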